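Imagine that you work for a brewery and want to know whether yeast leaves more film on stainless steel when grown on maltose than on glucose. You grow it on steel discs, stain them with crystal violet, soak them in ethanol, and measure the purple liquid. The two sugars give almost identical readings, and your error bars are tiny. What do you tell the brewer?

So far, you can say only that ethanol-extractable dye did not detectably differ. Your instrument never saw what stayed on the steel. If one sugar produces a film that grips dye more tightly, that film could bind more and still release the same amount. It would do so reproducibly, which is why your error bars offer no protection.

Does that happen with this yeast? The evidence comes from bacteria on glass and is limited, so ask your own discs. Drain them and look for purple. Then give every disc, however clean it looks, an hour in 10% acetic acid by volume, using as much liquid as before. Read that at 570 nanometers against the acid, and report both extracts. If color lingers, repeat for all discs.

Please don't add the raw absorbances, because solvent changes the signal. Use standards in each solvent to get concentrations, multiply by volumes, and add the masses. Tell the brewer that staining is unchanged only if the confidence interval for the difference in totals rules out anything important.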